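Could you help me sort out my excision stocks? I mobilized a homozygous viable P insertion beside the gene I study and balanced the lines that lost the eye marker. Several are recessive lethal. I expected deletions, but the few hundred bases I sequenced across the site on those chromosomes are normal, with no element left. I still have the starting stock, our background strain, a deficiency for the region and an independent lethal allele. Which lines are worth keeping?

Keep all the lethals for now. A chromosome can lose the element cleanly yet have a few bases added or missing 1–2 kb away, beyond your reads. You could be holding useful alleles that merely look like background mutations.

1. Label each stock as having lost the element, with an intact site, unread flanks and lethality of unknown cause.
2. Put each chromosome over a GFP balancer and prepare DNA from nonfluorescent embryos, which are the homozygotes.
3. Design overlapping PCR products reaching at least 2 kb in both directions, and farther as needed to take in the entire transcript and promoter. Allow roughly 5 kb if the gene is small.
4. Sequence all the products. This matters most, because a fragment with a tiny indel looks normal on a gel.
5. Read the same interval in the starting stock, background strain and other alleles. Comparison with the assembly alone would mix new mutations with old strain differences.
6. Retain every mutant-specific change, including non-coding ones, and verify it in a fresh PCR.
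7. Cross each line to the deficiency, your independent allele and mutants in adjacent genes. Failure to complement the first two implicates your locus. Complementation of the deficiency points elsewhere.
8. Confirm the gene by transgenic rescue, and measure its expression and that of its neighbors. Normal RNA levels do not rule out a small lesion, and rescue does not prove that a particular indel is responsible.
9. If lethality maps here but the sequence is unchanged, extend outward in search of regulatory mutations.

The evidence for these distant changes is sparse, and their origin in excision repair is inferred. Treat 2 kb as a starting distance and let your crosses tell you whether to look farther.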